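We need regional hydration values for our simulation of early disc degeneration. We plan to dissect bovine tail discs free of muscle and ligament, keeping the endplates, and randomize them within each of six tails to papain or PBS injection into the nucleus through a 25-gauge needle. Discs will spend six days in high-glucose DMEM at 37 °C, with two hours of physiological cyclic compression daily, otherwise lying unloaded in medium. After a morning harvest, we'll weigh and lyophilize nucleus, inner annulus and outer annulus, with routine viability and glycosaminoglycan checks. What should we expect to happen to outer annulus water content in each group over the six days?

Our first thought is that papain acts in the nucleus, so the outer annulus might stay much as it started. Papain is a broad protease and can spread, but it has dense lamellae to cross, and the outer annulus is mostly collagen with relatively little proteoglycan to lose. Its clearest effects should be central. The needle is also unlikely to decide things, since a 25-gauge track is small against a bovine disc and both groups receive one.

What about the PBS discs themselves? We are treating them as healthy tissue, yet in the animal their hydration balanced swelling pressure against continuous muscle tone and the restraint of surrounding tissue. We will have cut all that away and exposed the annulus directly to DMEM, which has roughly plasma osmolarity and almost nothing to oppose swelling. Even modest proteoglycan content will draw water into a loosened collagen surface. Keeping the endplates limits swelling at the top and bottom, but leaves the sides open, and the outer annulus is first in line.

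Could daily compression squeeze that water back out? Some of it, certainly, but two loaded hours are followed by twenty-two unloaded ones, and a morning harvest catches the discs after a night of recovery. Randomizing within tails protects our treatment comparison while doing nothing about this shared drift. Viability and glycosaminoglycan checks could look fine in swollen controls, so we risk feeding the simulation a culture effect as though it were native hydration or early degeneration.

We should therefore expect outer annulus water content to rise in both groups, probably mostly in the first day or two, with any papain difference smaller than the common gain. We are fairly confident of the direction and much less sure of the size. We'll add one fresh disc per tail, divided and weighed immediately at dissection, so the simulation has a native baseline and we can separate swelling in culture from the effect of papain.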